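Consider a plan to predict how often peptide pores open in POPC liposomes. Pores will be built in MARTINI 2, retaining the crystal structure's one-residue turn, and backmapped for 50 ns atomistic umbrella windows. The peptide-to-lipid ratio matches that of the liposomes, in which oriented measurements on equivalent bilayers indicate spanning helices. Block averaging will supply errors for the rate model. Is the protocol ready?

Peptide loading would be most reviewers' first objection, but it matches the experiment. The weak point is that the errors are estimated inside one construction of the system. Assumptions held constant cannot register as variation, so precision gets mistaken for security. Geneticists can likewise obtain overwhelming evidence of slight gene flow, then lose it on changing the species analysed, possibly owing to badly estimated population sizes.

The constant assumption here is the turn. It can allow U-shaped peptides into the coarse-grained pore, where they remain throughout the atomistic windows. Every block may agree on a nucleation cost tens of kJ/mol too high. Because rates depend exponentially on barriers, pores could be predicted to open orders of magnitude too rarely.

Before running, replace the turn with helix, so that the entire chain follows the membrane evidence. The atomistic peptide remains able to kink. As the effect has not appeared consistently across laboratories, inspect the pores before and after backmapping, counting spanning and U-shaped chains. Where resources allow, repeat with the hinge and report its predicted rate separately.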